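A protein biochemist would naturally expect strong induction to give the best preparation. Yet when bacteria make the fluorescent protein smURFP together with its pigment, heavy induction leaves most chains empty, probably because they appear faster than the pigment does. Weaker induction leaves a larger share of them filled. In general, raising one input can shrink the share of product that is properly completed.

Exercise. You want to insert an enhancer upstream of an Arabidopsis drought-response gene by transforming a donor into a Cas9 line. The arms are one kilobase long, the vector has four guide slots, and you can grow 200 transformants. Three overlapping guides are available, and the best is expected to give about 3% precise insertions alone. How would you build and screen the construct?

Solution. Spare slots invite you to increase something that is already sufficient, which can carry a process beyond its peak. Cassettes correspond to inducer, and precise alleles to filled chains. The cause here is unproven, but extra cassettes, whether identical or different, may add no cutting and can lower precise yield severalfold. Plentiful junction positives would conceal the shortage.

Rank the guides singly in your Cas9 line by measuring indels in about twenty transformants each. Install one cassette of the winner. Count only correct full-length alleles amplified from outside both arms, expecting about six. Because findings conflict across laboratories, check any multi-cassette design beside this one before adopting it.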